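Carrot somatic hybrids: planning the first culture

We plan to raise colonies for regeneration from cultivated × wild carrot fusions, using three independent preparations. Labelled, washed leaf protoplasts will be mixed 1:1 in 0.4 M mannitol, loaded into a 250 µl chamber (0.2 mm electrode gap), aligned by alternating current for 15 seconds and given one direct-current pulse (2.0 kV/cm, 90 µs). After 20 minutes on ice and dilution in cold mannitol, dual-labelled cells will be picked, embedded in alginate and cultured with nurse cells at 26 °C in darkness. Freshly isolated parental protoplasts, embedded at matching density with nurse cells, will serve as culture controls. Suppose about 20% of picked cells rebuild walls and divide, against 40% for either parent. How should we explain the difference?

Wall rebuilding and division report a cell's overall health, so they respond to handling injury as well as to genetic compatibility. The picked cells have undergone labelling, alignment, a pulse, chilling and micromanipulation, while the parental controls have experienced none of these.

The pulse alone could matter. For a protoplast of roughly 10 to 15 µm radius, 2.0 kV/cm gives a nominal membrane potential of 3 to 4.5 V, well above the roughly 1 V needed for poration. Leakage and osmotic stress can leave a cell fluorescent and intact at picking, yet unable to divide. The combined treatment need only disable half the otherwise competent cells to turn 40% into 20%, which is quite plausible. The same result could thus appear with no hybrid disadvantage at all.

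Dual colour also does not guarantee hybridity. Adhering pairs, or chlorophyll fluorescence in a green-labelled cell, can put unfused parents among the picks. Suitable filters and inspection should limit this, but colonies still need parental markers checked.

The difference shows that cells from the complete fusion and selection procedure divide half as often as fresh protoplasts. Procedural injury is the likeliest explanation, and incompatibility cannot be inferred. Each parent should be taken through the same labelling, pulsing, chilling and picking, ideally as a two-colour self-fusion, with an unpulsed arm to isolate the electrical effect. Self-fusions near 20% would implicate the procedure, whereas values near 40% would support a cost specific to the cross.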